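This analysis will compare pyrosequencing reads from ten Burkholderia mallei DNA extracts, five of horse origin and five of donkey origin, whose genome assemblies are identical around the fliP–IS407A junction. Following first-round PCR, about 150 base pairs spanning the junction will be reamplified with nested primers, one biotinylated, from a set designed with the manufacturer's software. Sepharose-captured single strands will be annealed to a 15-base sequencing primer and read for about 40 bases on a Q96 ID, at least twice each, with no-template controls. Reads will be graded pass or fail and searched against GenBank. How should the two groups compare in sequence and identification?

Your two groups differ in host, but the assay sees only the amplified bacterial sequence, which the assemblies say is identical. For a difference to appear, something else would have to travel with host origin and survive two rounds of PCR. Extracts could differ in concentration, inhibitors or background DNA, but nested amplification and capture of the biotinylated strand largely level those out. A poor extract would give a weak or failed read, and would be very unlikely to give a clean alternative sequence.

Primer position deserves a thought, since it sets where the read begins and can affect mispriming or template self-priming. However, you are using one software-designed set on identical templates, so any such effect really is shared, as is any difficulty counting a homopolymer. Moving the sequencing primer a few bases would ordinarily just move the window, and 40 bases is comfortable for a Q96 ID. A shared error would not cancel against GenBank, but an occasional miscounted base is unlikely to change the identification. Position would matter if the read covered only fliP or only IS407A, since either can also match B. pseudomallei. Its place on your assemblies will show whether it crosses the junction, and the junction-spanning PCR adds specificity of its own.

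Carry-over in nested PCR could also produce agreement, because a contaminating amplicon would look just like the expected product. Clean no-template controls taken through both rounds make that unlikely.

You should expect the horse and donkey extracts to give the same sequence, matching the assemblies and identifying all ten as B. mallei, with no systematic difference in pass rate. Any isolated failure or discrepancy near the end of a read is most likely technical and should resolve on repeating. The result would support identification from either host, but this locus cannot distinguish host origin or individual strains.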